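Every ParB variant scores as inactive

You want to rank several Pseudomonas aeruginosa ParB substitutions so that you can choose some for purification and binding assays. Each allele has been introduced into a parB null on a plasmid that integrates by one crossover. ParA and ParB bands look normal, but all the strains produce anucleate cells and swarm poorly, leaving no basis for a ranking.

Normal ParA and ParB bands do not predict rescue: even an integrant carrying wild-type parB can remain defective in segregation and motility. Your scores may therefore reflect the construction. Restore the wild-type locus first, using sacB counterselection, and confirm loss of vector, duplication and null allele by PCR and sequencing. Once that strain recovers, install each variant by the same complete exchange and rank them under matched growth conditions. Evidence for this failure comes from just one allele and background, so include an unresolved wild-type integrant to check it yourself.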